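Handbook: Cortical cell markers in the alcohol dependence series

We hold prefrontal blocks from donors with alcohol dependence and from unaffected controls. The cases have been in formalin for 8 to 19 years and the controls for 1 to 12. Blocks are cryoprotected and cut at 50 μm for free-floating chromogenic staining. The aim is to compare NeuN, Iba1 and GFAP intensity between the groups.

The cases have been fixed longer, which alone can mimic neuronal loss and gliosis.

1. Pilot mouse anti-NeuN Abcam ab104224 on the oldest and newest blocks. It can reveal neurons after twenty years, whereas rabbit ab177487 works at one year but may fail from five. Both are monoclonal, so clonality is no guide.
2. Heat sections for 20 minutes in 10 mM citrate with 0.05% Tween 20, pH 6.0, using a boiling bath, to expose epitopes. Cool on ice.
3. Quench peroxidase, permeabilize and block, to improve access and limit background.
4. Incubate at 1:5,000 for 18 hours at room temperature. Detect with biotinylated anti-mouse IgG, avidin-biotin complex and nickel-DAB, keeping development time constant so sections are comparable.
5. Check blank tissue with cresyl violet and another antibody, because unstained neurons may remain.
6. Compare donors matched for fixation, or include duration as a covariate for each stain, because NeuN, Iba1 and Nissl fade while GFAP can rise.

Evidence is limited and laboratories disagree, so plot each stain against fixation years in our controls.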